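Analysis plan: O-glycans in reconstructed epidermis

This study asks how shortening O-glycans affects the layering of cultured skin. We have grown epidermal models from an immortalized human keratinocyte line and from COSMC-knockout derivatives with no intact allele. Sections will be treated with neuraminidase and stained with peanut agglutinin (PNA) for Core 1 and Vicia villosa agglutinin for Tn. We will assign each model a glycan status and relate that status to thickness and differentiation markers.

Glycan status will be assigned from controlled staining, because genotype and bright Tn cannot establish that Core 1 is absent. COSMC2, formerly regarded as a pseudogene, appears to sustain low C1GALT1 activity without COSMC. That evidence is lectin-based and may not extend to this tissue.

Models grown from a C1GALT1 knockout of the same line will define background, supplemented by no-lectin and sugar-competition sections. We will compare the knockouts at a long, matched exposure. For each layer, unsaturated images at common settings will give relative PNA binding as (COSMC knockout − background) / (wild type − background).

Isolated patches of wild-type brightness will prompt a check for mixed cells. Widespread weak signal above background will be scored as probable Core 1. We will test its source by also deleting COSMC2, with guides and primers specific to that gene, and asking whether the signal disappears.

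Models with residual signal or incomplete controls will be classed as "Core 1 strongly reduced." Normal layering in them will not be taken to mean that Core 1 is dispensable. That conclusion will require verified C1GALT1 or double-chaperone knockouts.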